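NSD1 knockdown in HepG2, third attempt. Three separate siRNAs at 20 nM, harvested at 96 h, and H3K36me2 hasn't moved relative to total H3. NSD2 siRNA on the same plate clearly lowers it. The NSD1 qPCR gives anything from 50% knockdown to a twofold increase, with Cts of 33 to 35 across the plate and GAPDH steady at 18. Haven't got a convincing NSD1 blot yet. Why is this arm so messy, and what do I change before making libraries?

My best bet is that there's almost no NSD1 to knock down. Although broadly expressed elsewhere, its mRNA is nearly absent from HepG2, which would explain both the flat H3K36me2 and the missing band. At Cts of 33 to 35, sampling noise and primer dimers can easily produce that spread. Hold the libraries, as this arm would probably give only off-target effects and noise.

Stocks can differ and low RNA doesn't prove the protein is absent, so test your untreated cells beside a line known to express NSD1:

- Run qPCR with TBP as a modestly expressed benchmark. Check the melt curves, product size, and no-RT and no-template wells. Use two exon-spanning pairs covering the major isoforms, and test a dilution series on both lines, using 10 to 20 ng of RNA equivalent per well. Include random hexamers in the RT, because oligo(dT) alone underrepresents the 5' end of such a long transcript.
- NSD1 is about 300 kDa, so blot nuclear extract on a 3 to 8% Tris-acetate gel with an overnight cold wet transfer.

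If only the other line is positive, drop that arm and spend its libraries on more replicates or independent NSD2 siRNAs. To study NSD1, switch lines or restore it alongside a catalytically inactive control. Your NSD2 result shows that delivery works, but its targets here may differ in cells expressing both enzymes. If neither line gives a signal, fix the assay first.

Keep the arm if new primers bring your HepG2 Ct into the twenties, or a correctly sized band disappears on knockdown. In that case, retest your existing samples, measure RNA at 48 hours and aim for at least 70% knockdown with two siRNAs. If it rebounds, retransfect at 72 hours and harvest on day six. If the siRNAs fail, move to CRISPR knockout or CRISPRi.

Even where NSD1 is expressed, NSD2 often dominates bulk H3K36me2. Compare control, NSD1, NSD2 and double knockdown at equal total siRNA, with a twofold dilution series of control extract. A further drop in the double supports an NSD1 contribution.

With knockdown confirmed from a clearly measurable baseline, a flat bulk signal needn't stop you, since local changes can still be real. Use two siRNAs and three biological replicates, with spike-in normalisation for ChIP or CUT&RUN.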